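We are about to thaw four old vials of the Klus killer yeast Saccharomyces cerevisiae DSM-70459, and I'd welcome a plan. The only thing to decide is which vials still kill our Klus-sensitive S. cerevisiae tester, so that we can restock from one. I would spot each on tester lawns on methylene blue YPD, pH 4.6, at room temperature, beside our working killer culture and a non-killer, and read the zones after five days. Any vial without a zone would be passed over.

A hasty reading of a blank killer plate goes wrong when it turns "did not kill" into "had no effect." That happens with this producer on Kodamaea ohmeri LESF 1474, where a white halo enriched in elongated cells develops late, without clearing, staining or detectable death. Someone asking whether a lawn reacts at all therefore has to keep the plates and score rings.

You are choosing a vial by its ability to kill a tester already known to be sensitive. Clearing and methylene blue staining measure what you need, and a vial that failed to kill would be passed over whatever else it did to the lawn. Your plan stands.

Revive the four stocks and spot similar amounts on the tester lawns with your two controls. On day five, the working killer should have a clear zone or blue border and the non-killer should have neither. Score each vial against those, and record it as killing or not killing the tester under these conditions. Then dispose of the plates and restock from a vial with a distinct killing zone.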